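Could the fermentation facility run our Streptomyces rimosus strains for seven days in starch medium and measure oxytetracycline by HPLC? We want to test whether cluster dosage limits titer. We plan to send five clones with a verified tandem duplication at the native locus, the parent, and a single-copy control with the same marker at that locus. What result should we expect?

With extra-copy strains, we first ask whether anything besides number has changed, since its effect would be attributed to dosage too. For chromosomal context to mislead you, the new copy has to live somewhere different. That happens with integration at the central ΦC31 site, where one relocated cluster can perform as well as two copies. Experience varies among labs, so for that design we would ask you to check a native-cluster deletion carrying one integrated copy.

Your duplicate, however, stays beside the original, in essentially the same context, and the marker is matched. Your strains are sufficient.

If dosage is limiting, expect the duplicated clones to exceed the control, though not necessarily twofold. If something else, such as precursor supply, sets the ceiling, expect similar titers. Send them as planned, and we will ferment them together and compare the distributions.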